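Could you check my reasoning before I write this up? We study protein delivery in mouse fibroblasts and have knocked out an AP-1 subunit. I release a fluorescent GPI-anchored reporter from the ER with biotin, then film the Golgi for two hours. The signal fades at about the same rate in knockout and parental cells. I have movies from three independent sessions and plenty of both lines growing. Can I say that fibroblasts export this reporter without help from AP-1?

Most people would fit both decay curves, find matching time constants and dismiss AP-1. However, when sorting fails, microtubule-dependent tubules can still empty the Golgi, carrying cargo that is apparently unsorted. Your curves show only that bulk exit speed is preserved. You need to measure it again with that route closed.

1. Prepare parental and knockout cells, each with and without 10 µM nocodazole. Add it four hours before biotin and keep it present throughout.
2. Confirm that the treated Golgi scatters into stacks and that parental cells still export the reporter.
3. Image for two hours, using a Golgi marker to mask every stack. Measure arrival separately, since late arrival can resemble slow exit.
4. Fit the decline from the peak with F(t) = A·exp(−t/τ) + C, where τ is the exit time constant. If nothing declines, report the fraction retained.
5. Calculate τ(knockout)/τ(parental) in each microtubule condition across independent experiments. This is the deciding comparison. A ratio near one without nocodazole that rises with it, perhaps toward two, suggests that a bypass concealed the defect.
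6. Search your existing movies for excess cargo-bearing tubules. Then, with microtubules intact, release a second cargo that normally travels separately, such as the cation-dependent mannose 6-phosphate receptor. Shared tubules suggest failed sorting even at normal speed.
7. Locate retained reporter with Rab11 staining and high-resolution imaging. Recycling endosomes attached to stacks can fall inside your mask, and AP-1 loss appears to let cargo enter them while impairing their detachment.

The evidence for this bypass comes mainly from HeLa cells, and that for cargo mixing is thin, so these steps also test whether it applies to your fibroblasts. Nocodazole is nonphysiological. A delay under it would establish a role for AP-1 in microtubule-independent export, but would not measure its share of normal traffic.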